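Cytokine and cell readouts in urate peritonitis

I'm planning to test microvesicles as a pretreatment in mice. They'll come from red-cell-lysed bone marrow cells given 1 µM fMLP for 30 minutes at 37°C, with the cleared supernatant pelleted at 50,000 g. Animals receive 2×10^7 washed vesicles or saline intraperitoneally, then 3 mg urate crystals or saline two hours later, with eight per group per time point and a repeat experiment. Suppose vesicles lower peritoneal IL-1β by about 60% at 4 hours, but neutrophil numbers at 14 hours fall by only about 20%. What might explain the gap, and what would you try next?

I first wonder what differs from saline besides the vesicles. Residual fMLP or the particles themselves could recruit neutrophils and mask protection. That would need to be a sizeable fraction of the strong urate response, which is unlikely after washing, and the vesicle-only group will show it.

Could the preparation be unrepresentative? Marrow is mixed and fMLP is an imposed stimulus, but marrow is rich in neutrophils and fMLP activates a physiological receptor. That limits claims about naturally shed neutrophil vesicles, without undermining the pretreatment effect or explaining the gap.

Then I ask whether the two percentages should match, and I see no reason they would. IL-1β at 4 hours is a snapshot, while neutrophils at 14 hours reflect accumulated entry, survival and clearance. The remaining 40% of IL-1β may drive much of the recruitment, helped by C5a and leukotriene B4, and a single vesicle dose may wear off.

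My likeliest reading is real early suppression with recruitment largely sustained by remaining signals. I'd next measure absolute neutrophil counts, IL-1β and CXCL1 at roughly 2, 4, 8 and 14 hours, try a second vesicle dose, and compare anakinra with and without vesicles to see how much recruitment depends on IL-1.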